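Vowel-clamping software is meant to let speakers hear themselves with their natural variation removed. Much of it can survive, probably because tracking and filtering are imperfect, so unchanged self-correction may wrongly seem independent of hearing. In general, an outcome can look independent of something that was only partly taken away.

**Exercise**

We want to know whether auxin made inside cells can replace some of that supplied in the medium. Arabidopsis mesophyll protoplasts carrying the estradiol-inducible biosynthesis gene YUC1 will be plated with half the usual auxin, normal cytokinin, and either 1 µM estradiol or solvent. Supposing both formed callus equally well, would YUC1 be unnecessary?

**Solution**

Neither arm physically lacks the factor in question, and a remnant can sustain a sensitive response. Solvent treatment matches the clamp, basal YUC1 expression the surviving variation, and callus the continuing correction. Leak can promote callus in standard medium, so it might support both arms here. We could be calling the transgene unnecessary while relying on it.

To decide, grow wild type in the same reduced-auxin medium and compare genotypes at 0, 0.1 and 1 µM estradiol, all in 0.1% DMSO. If leak is responsible, the uninduced line should exceed wild type in both transcript and callus. Test dosing just before first division, around day 4, as well as at plating, because the later start can give more callus.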